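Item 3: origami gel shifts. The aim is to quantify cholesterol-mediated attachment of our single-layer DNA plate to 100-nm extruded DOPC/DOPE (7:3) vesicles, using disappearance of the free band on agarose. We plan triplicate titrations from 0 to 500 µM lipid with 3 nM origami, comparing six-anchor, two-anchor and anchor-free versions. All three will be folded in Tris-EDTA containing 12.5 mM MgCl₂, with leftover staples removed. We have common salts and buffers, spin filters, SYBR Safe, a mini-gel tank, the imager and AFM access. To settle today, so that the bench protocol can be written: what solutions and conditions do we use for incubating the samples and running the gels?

A 100-nm vesicle holds roughly 90,000 lipids, so 500 µM lipid is about 6 nM vesicles. Each has room for a few plates, which should accommodate 3 nM origami at the top of the titration. Six anchors amount to only 18 nM cholesterol, too little to alter the bulk membrane, although binding at low lipid will be limited by surface area as well as affinity.

The large excess is magnesium. Assuming a standard scaffold, the origami contributes about 45 µM phosphate, against 12.5 mM Mg²⁺ in the folding buffer. Divalent ions at that level can hold DNA against zwitterionic headgroups, and weak contacts add up across a flat plate with thousands of phosphates. The free band could therefore disappear without cholesterol. The anchor-free version would reveal this, but could not rescue the comparison if all three bound strongly. Simply removing magnesium risks destabilizing the plate, whereas a hundredfold excess of sodium over magnesium should support a single-layer structure while competing with bridging.

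The gel matters equally, because small ions exchange with a well in minutes, and a conventional magnesium-rich running buffer would restore the problem during loading. Using the incubation buffer throughout avoids this, at the cost of several watts of heating, which low voltage and cooling can handle.

Fold as planned, then spin-exchange all three versions into 40 mM Tris-acetate, pH 8, with 100 mM NaCl and 1 mM MgCl₂. Omit EDTA, which would consume that magnesium. Extrude the vesicles in the same buffer and incubate for an hour at room temperature. Load with detergent-free glycerol onto 1% agarose cast and run in that buffer, at about 3 V/cm for two hours in an ice bath, refreshing the buffer halfway. Post-stain with SYBR Safe and normalize to each version's lipid-free lane. Before the triplicates, run one gel at 0 and 500 µM lipid. Proceed if the lipid-free bands are sharp and the anchor-free band persists, raising NaCl to 150 mM if either test fails.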